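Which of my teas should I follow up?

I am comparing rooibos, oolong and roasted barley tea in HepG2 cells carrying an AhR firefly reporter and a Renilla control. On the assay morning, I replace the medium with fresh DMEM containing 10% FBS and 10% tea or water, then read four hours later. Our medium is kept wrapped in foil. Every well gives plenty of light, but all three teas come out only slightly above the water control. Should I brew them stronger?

**Best answer:** Your water controls are bright, and they received fresh DMEM four hours before reading. That medium can itself push an AhR reporter to a couple of hundred times its level in PBS, foil notwithstanding. FBS cancels a changing share, from about a third to almost everything, so you may be dividing by a large, unstable number.

Keep the brew and take away the medium. Rinse gently with PBS, then give each well of a 96-well plate 100 µL of 10% tea in warm calcium- and magnesium-free PBS. Include weaker dilutions to check for toxicity and saturation, matched water controls and a known agonist. Run triplicates with and without 10 µM CH-223191 to test AhR dependence.

After four hours at 37°C, confirm attachment and lyse. Divide each firefly/Renilla ratio by the mean ratio for water in PBS.

Before choosing a tea, repeat in pure adult human serum, where the winner can change. Background estimates rest on few replicates, so also compare water controls in all three fluids on several days, with and without antagonist.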